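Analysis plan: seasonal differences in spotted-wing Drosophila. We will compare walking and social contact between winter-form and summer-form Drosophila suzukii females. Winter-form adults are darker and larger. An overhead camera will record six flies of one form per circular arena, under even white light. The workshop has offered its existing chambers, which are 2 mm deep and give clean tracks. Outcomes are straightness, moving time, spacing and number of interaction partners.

The larger winter form would have less headroom under the same lid. It could walk yet be more disturbed, making confinement look seasonal. We will therefore decline the 2 mm chambers. The 3 mm recommendation rests on limited evidence from one fly strain, so we will pilot both forms at 3 mm and 4 mm in independent groups, watching for parallax.

For each form and metric, we will calculate d = (mean at 3 mm − mean at 4 mm) / the larger standard deviation. We will regress winter d on summer d, separately for locomotor and social metrics, using the tracker's full set. A slope far from one suggests unequal sensitivity. Because both forms could be affected, we will also inspect magnitudes, reading 0.2 as small and 0.8 as large. Substantial or unequal effects will favour the taller chamber.

Each video's average will be one observation. Such averages largely tolerate identity swaps, which we will verify by correcting several videos. Edge and centre will be reported separately, divided where the wall's occupancy peak ends, since pooled values can conceal effects.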